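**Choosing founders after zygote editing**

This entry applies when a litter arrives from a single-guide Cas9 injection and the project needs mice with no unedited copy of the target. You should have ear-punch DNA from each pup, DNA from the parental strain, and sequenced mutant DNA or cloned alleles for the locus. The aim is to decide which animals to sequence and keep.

Use nested PCR with a wild-type-specific primer. Steps 3–5 matter most, because Taq at 1.5 mM MgCl₂ can amplify small indels and hide biallelic founders. Outcomes vary across labs, so verify each primer pair yourself.

1. **Amplify 400–500 bp around the cut normally.** Leave pups without product unscored, since failure and large deletions look alike.
2. **Design a 20-base protospacer primer.** End it just before the PAM or on its first base, which can better reject adjacent insertions. Add a Tm-matched partner 150–200 bp downstream.
3. **Run an annealing gradient on wild type and known mutants.** Include one-base indels and Tm +4 °C. Ordinary mix can discriminate at 16–30 cycles, but does not always.
4. **Titrate magnesium in parallel.** Test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM, because coarse steps can miss the window. Each 25 µl contains 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng outer product. Keep dNTPs and carryover constant, since both shift free magnesium. After 1 minute at 95 °C, run 40–45 cycles of 95 °C for 15 seconds, annealing near or above Tm for 10 seconds, and 72 °C for 40 seconds.
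5. **Work just above where wild type fails.** This is typically 0.8–1.0 mM. Require three wild-type successes with blank mutants, so that an empty lane is meaningful.
6. **Dilute wild type into mutant DNA.** Detecting about 1% helps expose mosaics.
7. **Run pups under standard and selective conditions with wild-type controls.** Candidates have an outer product but no selective band.
8. **Sequence candidates.** In-frame alleles may remain functional.

The screen detects indels touching the five bases before the PAM, and more distant ones can read as wild type. Validation is limited, so test known samples before using scarce material such as blastocysts.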